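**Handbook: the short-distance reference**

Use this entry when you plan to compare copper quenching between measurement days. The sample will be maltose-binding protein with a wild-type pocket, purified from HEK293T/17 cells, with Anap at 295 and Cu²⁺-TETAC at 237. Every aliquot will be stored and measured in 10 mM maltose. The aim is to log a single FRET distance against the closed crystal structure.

1. Use the stock as it is. This protein can read closed even after thorough washing, which matters when a sugar-free sample must represent the open state. Here, saturating maltose gives a closed reading however the protein emerged from purification, so no pocket mutation is needed.
2. Measure the fraction of fluorescence left after adding acceptor, and divide by that fraction for a control lacking the acceptor site, to remove nonspecific quenching. Subtract from one to obtain E.
3. Calculate r = R₀(1/E − 1)^(1/6), where R₀ is the Förster distance, and log it as the closed reference.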